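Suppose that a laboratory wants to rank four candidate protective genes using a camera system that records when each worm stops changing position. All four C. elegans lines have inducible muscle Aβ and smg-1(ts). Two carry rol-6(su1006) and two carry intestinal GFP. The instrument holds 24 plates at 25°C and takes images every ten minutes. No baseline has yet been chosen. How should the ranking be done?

The candidates fall into two classes according to a feature unrelated to the question, namely how their transgenes are recognized. If such a feature shifts the measurement, a ranking against one common baseline partly sorts the samples by how they were made. Automation records that shift as faithfully as any other.

Here the two Roller lines might head the list whatever their genes do, and a useful gene in a GFP line might be dropped.

That prediction comes from conventional scoring, in which Rollers, although already abnormal in movement, paralyze later than intestinal GFP strains with the same construct. The observation rests on few strains and has no established explanation. Because it might involve how paralysis is recognized, a camera could find the same gap, a different one or none.

The laboratory should therefore include two references expressing wild-type Aβ in the same smg-1 background, one for each marker. Three plates for each of the six strains, with over 100 worms per strain, fit into one run. Recording should begin by 12 hours after upshift, and the experiment should be run at least three times. Comparing the references should show whether this instrument sees an offset. Each gene is then judged by its line's time to 50% paralysis minus that of the reference bearing the same marker.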